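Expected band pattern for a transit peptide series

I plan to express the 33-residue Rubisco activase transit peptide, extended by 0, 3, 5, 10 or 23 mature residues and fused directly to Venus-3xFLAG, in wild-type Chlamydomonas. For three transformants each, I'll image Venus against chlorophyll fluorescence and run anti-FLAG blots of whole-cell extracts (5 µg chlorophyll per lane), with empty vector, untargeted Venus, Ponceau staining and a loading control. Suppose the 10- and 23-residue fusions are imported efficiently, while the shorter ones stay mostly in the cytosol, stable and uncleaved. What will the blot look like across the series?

Imported fusions should lose their transit peptide, roughly 3.5 kDa, while cytosolic ones keep it, so the longer constructs should give the smaller proteins. Untargeted Venus-3xFLAG will run at roughly 30 kDa. The uncleaved 0-, 3- and 5-residue fusions should cluster at roughly 33.5–34 kDa. The processed 10-residue fusion should drop to about 31 kDa, and the processed 23-residue fusion should run at about 32.5 kDa. Empty vector should give no specific band.

Could the need for extra residues be peculiar to Venus? It could, since the sequence and folding just after a transit peptide can affect import. That would matter when choosing an extension for another protein, but every lane here carries the same cargo, and its import behaviour is already specified. It cannot alter these bands.

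The expected pattern holds: three nearly level precursor bands, a step down at 10 residues, and a partial step back up at 23, with little precursor in those last two lanes. A well-resolved 12% gel should show the steps.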